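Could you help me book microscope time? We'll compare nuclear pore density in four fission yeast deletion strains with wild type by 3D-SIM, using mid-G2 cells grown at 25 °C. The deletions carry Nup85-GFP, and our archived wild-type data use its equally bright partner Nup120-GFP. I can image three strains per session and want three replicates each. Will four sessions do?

Your arithmetic relies on a reference obtained by labelling a different part of the object being counted. Switching parts can move a count consistently, and replication won't average that away. All four deletions could thus appear to gain pores, or to lose them, merely because they share a tag that the archive lacks.

Fission yeast pore counts do differ reproducibly among nucleoporins, even between partners of equal brightness. The cause is unknown, so the direction and size have to be measured.

Book six sessions, each holding two deletions and a Nup85-GFP wild type. Divide every density by its own session's wild-type mean, and compare those ratios across replicates. Before these, add three short sessions with independent cultures to establish the Nup85-GFP wild-type baseline, imaging the old Nup120-GFP strain next to it.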